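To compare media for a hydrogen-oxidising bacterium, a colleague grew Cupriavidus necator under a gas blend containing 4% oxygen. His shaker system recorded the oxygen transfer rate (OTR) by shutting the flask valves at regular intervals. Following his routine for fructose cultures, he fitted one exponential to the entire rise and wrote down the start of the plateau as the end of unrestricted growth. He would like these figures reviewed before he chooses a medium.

Respiration curves recorded at a few percent oxygen tend to bend for hours before they become flat. Each closure consumes a noticeable fraction of the headspace oxygen, and rising demand lowers it between closures too, so a dwindling driving force probably contributes. His endpoint is therefore likely to be late and his growth rate low.

He should replot the data as ln(OTR) over time, refit only the straight portion, and place the endpoint where the points fall away. Evidence across organisms is thin, so that plot is also his check for rounding in Cupriavidus.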